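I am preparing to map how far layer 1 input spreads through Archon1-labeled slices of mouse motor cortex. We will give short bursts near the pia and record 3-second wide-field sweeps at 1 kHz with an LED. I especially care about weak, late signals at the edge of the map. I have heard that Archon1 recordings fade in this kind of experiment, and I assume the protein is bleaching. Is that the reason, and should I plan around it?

Plan around it, yes. The fading is real in at least one wide-field slice setup, where you would expect to lose 4–5% in 3 seconds, about twice an average burst response. Bleaching could be the reason, but that has not been established. Fading tissue autofluorescence or an unsteady light source could also pull the baseline down. The following procedure works from the drift you measure, so you do not need to know its cause.

1. Choose your field and LED setting, and divide the image into the bins you will use for the map. Do not size the drift from Archon1's performance in laser-lit cells, which may not apply.

2. Record a 3-second sweep with no shocks. For each bin, log the starting brightness and the loss in both counts and percent.

3. Record the stimulated sweep, followed by another sweep with no shocks, leaving everything else unchanged.

4. In each bin, divide every sweep by its own initial brightness. Subtract the first shock-free sweep from the stimulated one, and build your map from the difference.

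5. Build a second map in exactly the same way, substituting the other shock-free sweep for the stimulated one. This estimates the correction error at every position and time.

6. Compare the two maps bin by bin. This matters most at the edge, where a weak response and a small leftover slope can look alike and shift your estimate of spread.

The error map cannot show slow indicator decay or optical changes evoked in the tissue itself. Also, a flat bin may still contain a small, slow response, so describe the boundary as the limit of detectable spread.

Drift alone is no reason to give up Archon1. Keep it, draw the boundary around bins whose signal is much larger than their error, and record electrically at any doubtful site before including it.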